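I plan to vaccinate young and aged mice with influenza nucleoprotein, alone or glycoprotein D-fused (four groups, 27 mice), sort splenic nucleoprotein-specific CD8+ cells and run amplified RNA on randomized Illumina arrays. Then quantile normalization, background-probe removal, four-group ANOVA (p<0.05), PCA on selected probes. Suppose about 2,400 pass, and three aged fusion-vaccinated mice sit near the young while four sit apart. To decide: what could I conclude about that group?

The cutoff is lenient: if roughly 15,000 to 20,000 probes survive filtering, up to 750 to 1,000 could pass by chance. Could that selection create the split? The ANOVA knows only the four group labels and favours probes that vary little within groups, so it works against dividing identically treated mice. Chance probes have no reason to pull the same three animals towards the young. A stricter cutoff would keep the strongest probes, which already shape the leading components, so the picture should change little.

PCA is also blind to these subgroups. It projects existing differences, so a clear gap on the leading components should appear with ordinary clustering too. Randomization makes array placement an unlikely cause.

The reasonable conclusion is that the aged fusion-vaccinated group is heterogeneous: on the genes that distinguish the groups, three mice have young-like CD8+ expression and four do not. This is consistent with the fusion restoring a younger profile in some animals, though seven mice give only a rough idea of how often.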